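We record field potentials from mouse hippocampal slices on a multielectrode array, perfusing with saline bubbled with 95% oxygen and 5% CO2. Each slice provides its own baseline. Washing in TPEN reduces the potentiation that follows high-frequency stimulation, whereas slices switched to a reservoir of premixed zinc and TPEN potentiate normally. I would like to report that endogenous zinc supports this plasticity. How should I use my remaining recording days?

Spend them testing copper. Your oxygen-rich perfusate favors the reaction in which TPEN draws Cu(I) from tight sites and retains it as Cu(II). The evidence for this oxygen dependence comes from buffer, but you should allow for it in slices. Premixed zinc prevents copper uptake by TPEN too, so your second reservoir shows only that the chelator must be unoccupied.

Interleave slices from each animal among vehicle, TPEN, PSP-2, and PSP-2 loaded with equimolar Cu(I), matching exposure times. PSP-2 reaches intracellular Cu(I) selectively, which impermeant bathocuproine disulfonate cannot do. First establish doses that preserve viability and baseline transmission, starting TPEN below 1 µM and including the copper complex. Save matched slices for metal analysis by ICP-MS.

Reduced potentiation with PSP-2 that disappears on copper loading implicates copper and prevents you from assigning the TPEN effect to zinc. A TPEN-only effect, despite verified copper depletion by PSP-2, favors zinc but leaves manganese and iron open, so follow it with zinc imaging or transporter manipulation. Activity from loaded chelators suggests off-target effects.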